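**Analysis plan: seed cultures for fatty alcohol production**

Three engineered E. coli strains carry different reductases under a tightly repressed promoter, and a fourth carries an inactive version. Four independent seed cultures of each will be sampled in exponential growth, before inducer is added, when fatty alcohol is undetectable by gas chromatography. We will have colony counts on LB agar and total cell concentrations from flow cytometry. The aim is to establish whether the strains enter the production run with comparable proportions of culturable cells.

**Choice of endpoint.** Counting time becomes a concern when bacteria have been injured by a product they are making. Their colonies may then emerge over roughly five days, on a schedule that varies by strain, and plates must be recounted to a plateau to separate slow recovery from death. Our samples are taken before induction and contain no detectable product. That source of injury is absent, so we will use a standard overnight count.

**Steps**

1. Prepare a tenfold dilution series from each culture promptly after sampling, mixing well at each transfer.
2. Spread 0.1 mL of the 10⁻⁴, 10⁻⁵ and 10⁻⁶ dilutions on duplicate nonselective LB plates. Include a plate of diluent alone to reveal contamination.
3. Measure total cells/mL in the same sample by flow cytometry.
4. Incubate all plates overnight at 37°C and count them once, using those with about 30–300 colonies.
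5. Calculate CFU/mL as colonies divided by the product of 0.1 mL and the fractional dilution. Average the duplicate plates to obtain one value per culture.
6. Divide that value by total cells/mL to obtain the culturable fraction.
7. Report the four values and their mean for each strain, along with its difference from the inactive control and a confidence interval. The independent culture is the unit of replication.

**Interpretation.** Healthy, growing cells should yield close to one colony each. If the control falls well short, we will examine the dilutions and cytometer calibration before comparing strains. Otherwise, the overnight values will be accepted as final.

**Scope.** These results will describe the seed cultures only. Any later work on cells that have accumulated fatty alcohol will need its own counting endpoint.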